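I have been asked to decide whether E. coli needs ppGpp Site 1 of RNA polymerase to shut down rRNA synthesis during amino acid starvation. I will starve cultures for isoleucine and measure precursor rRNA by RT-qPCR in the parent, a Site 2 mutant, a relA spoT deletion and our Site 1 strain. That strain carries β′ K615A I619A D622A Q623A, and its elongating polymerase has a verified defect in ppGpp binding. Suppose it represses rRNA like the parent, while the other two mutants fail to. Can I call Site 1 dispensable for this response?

Those four substitutions make this the KIDQ allele, aimed at the guanine pocket, and its binding defect is already verified. That determines how much a normal result is worth.

I would usually be wary when a site mutant is so much milder than loss of the ligand. After DNA damage, the established Site 1 allele (β′ R362A R417A K615A, with ω residues 2–5 deleted) has a fairly small effect on survival, whereas KIDQ is nearly as sensitive as a strain without ppGpp. Anyone using only the established allele would underrate the site. Had I been given a mutant with unconfirmed loss of binding, I would measure binding or ppGpp-induced pausing beside wild type before interpreting it.

Here that requirement is met. The controls would also account for the response, since the null shows that repression needs ppGpp and the Site 2 mutant shows where it acts. The ordinary comparison will do.

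1. I will confirm the four genotypes and grow independent cultures to early exponential phase in the same defined medium, with the amino acids that the null requires.
2. I will sample each culture, impose starvation and sample again at matched times, keeping an unstarved portion alongside.
3. I will stabilize the RNA immediately, remove DNA and quantify the short-lived precursor, including reactions without reverse transcriptase. Mature rRNA is too stable to report a rapid shutdown.
4. I will normalize to a spike-in added per unit of cell mass, then divide each starved value by its unstarved counterpart.
5. I will compare these ratios across strains, with confidence intervals.

If KIDQ tracks the parent and both control mutants fail to repress, I will report that Site 1 is dispensable for rRNA repression under this starvation, and I will build no further alleles.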